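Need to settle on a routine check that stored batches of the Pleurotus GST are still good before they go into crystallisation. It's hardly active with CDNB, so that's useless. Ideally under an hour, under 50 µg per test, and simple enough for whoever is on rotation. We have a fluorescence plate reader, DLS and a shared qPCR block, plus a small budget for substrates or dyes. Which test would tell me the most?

I'd use a thermal shift assay with SYPRO Orange on the qPCR block, with and without glutathione. It needs no substrate and shows whether the protein is still folded and, if glutathione shifts the melt, whether it still binds ligand.

- Spin the thawed sample for 10 minutes, then measure A280 to catch losses to precipitation.
- Set up 20 µl wells with 3 µg protein and 5× dye in HEPES buffer. Triplicates with and without 2 mM neutralised GSH use 18 µg. Include a protein-free well.
- Ramp from 25 to 95 °C at 2 °C per minute, about 35 minutes, using a channel suited to the dye (roughly 470 nm excitation, 570 nm emission).
- Run a reference alongside, ideally single-use aliquots from a batch that crystallised, kept at −80 °C.

As starting criteria, pass batches with one sharp transition, a Tm within 2 °C of the reference and a similar GSH shift. High initial fluorescence or a new shoulder suggests damage. If fresh protein doesn't shift with GSH, try S-hexylglutathione.

A melt can miss small amounts of aggregate, so add a quick DLS reading on the concentrated sample before setting trays, looking for one peak with polydispersity below about 20%. DLS is also the fallback if your protein melts poorly with the dye.

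If yours is a fungal class A GST, slow cleavage of 4-methylumbelliferyl acetate may give you an activity check too. Try 2 µM protein (about 10 µg per 200 µl) with 200 µM ester at pH 8, exciting at 355 nm and reading at 460 nm. Test with and without GSH, which suppresses some isoforms, against matched blanks, and rule out host esterase once with a mock purification.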